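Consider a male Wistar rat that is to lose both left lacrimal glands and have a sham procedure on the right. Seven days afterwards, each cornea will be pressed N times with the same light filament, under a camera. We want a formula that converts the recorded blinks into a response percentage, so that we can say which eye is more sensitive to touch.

Every press has a hold and a release. Let P presses draw blinks during the hold, R just after release, and B at both moments. Then:

Pressure score = 100P/N.

Release score = 100R/N.

Pooled score = 100(P + R − B)/N.

Pooling thus adds 100(R − B)/N. Sham eyes rarely blink on release and gain little. Dry eyes at one week have lower P, but gain enough to overtake them. So calculate all three at every time point. When pressure and pooled comparisons disagree, report both, and don't infer hypersensitivity from pooling alone.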